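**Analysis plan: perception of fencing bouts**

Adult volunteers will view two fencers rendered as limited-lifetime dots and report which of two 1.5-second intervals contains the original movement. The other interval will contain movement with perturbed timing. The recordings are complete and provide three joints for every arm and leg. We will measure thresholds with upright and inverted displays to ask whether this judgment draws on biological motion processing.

An upright advantage probably arises when only the original looks human. Shifting whole limbs leaves both alternatives humanlike and thresholds about equal, so we will desynchronize joints within limbs.

Every figure will show three limbs. For duration S and strength k, we will draw three offsets between −kS/2 and +kS/2 and reuse them in every limb, freshly shuffled among its joints.

Our outcome is inverted k divided by upright k at 75 percent correct. We expect about two, versus one for a whole-limb control. Because evidence is limited, we will pilot both.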